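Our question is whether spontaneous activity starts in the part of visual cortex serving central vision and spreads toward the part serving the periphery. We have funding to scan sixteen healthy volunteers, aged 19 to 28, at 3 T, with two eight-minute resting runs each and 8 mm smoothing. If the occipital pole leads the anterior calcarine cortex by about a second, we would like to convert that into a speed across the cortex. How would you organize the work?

The usual approach is to regress out the global signal and divide distance by the remaining lag, but that lag can still be vascular. Network lags modestly track global ones, so regression is no dependable cure. In healthy adults, driving all of visual cortex at once yields a lag pattern like the resting one, because vascular response timing varies by region.

Labs get differing results here, so measure it in your sixteen volunteers. Add a wide-field checkerboard reversing at 6 Hz, for ten cycles of 6 s on and 24 s off, and map lags against the activated region's mean. For rest, detrend, filter to 0.01–0.1 Hz, upsample to 0.18 s and cross-correlate with the gray matter mean over ±5.8 s, keeping peaks above r = 0.3. Center both maps within the activated region, correlate them and compare lag sizes.

Expect a resemblance, with a correlation around 0.6. If the pole also leads by about a second under simultaneous stimulation, drop the speed calculation and report the gradient as plausibly due to vascular response timing.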